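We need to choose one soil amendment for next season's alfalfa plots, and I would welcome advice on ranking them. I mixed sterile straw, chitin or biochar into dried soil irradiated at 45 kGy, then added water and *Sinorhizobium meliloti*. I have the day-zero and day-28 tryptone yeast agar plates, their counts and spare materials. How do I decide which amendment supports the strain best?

Establish whose colonies you counted before ranking anything. Irradiation can leave survivors that regrow in wet soil, so your apparent winner might simply feed them best. The dose cannot tell you whether that happened.

Incubate replicates of each mixture uninoculated under the original conditions, plating through day 28 and holding plates at least a week. Identify your existing colony types by strain-specific PCR. Rank by log2(fN/N0), using the confirmed fraction f, final total N and initial inoculant count N0, per gram of dry soil. If controls grow, autoclave all mixtures alike, retest and repeat.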